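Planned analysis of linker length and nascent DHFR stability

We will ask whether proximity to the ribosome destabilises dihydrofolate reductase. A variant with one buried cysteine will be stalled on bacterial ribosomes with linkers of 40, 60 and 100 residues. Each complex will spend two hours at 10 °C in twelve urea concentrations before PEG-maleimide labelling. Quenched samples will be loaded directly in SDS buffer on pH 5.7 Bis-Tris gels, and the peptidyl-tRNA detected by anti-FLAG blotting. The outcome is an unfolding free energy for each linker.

Each band will contain both protein and tRNA, and its mobility can reflect the earlier incubation despite SDS. At intermediate urea concentrations it may run lower, escaping a fixed box or imitating cleavage or unfolding. Evidence for this comes from one protein system, so we will map it for each construct.

1. Run the urea series without PEG-maleimide, beside portions digested with RNase A after incubation.
2. Confirm that the digests are level at the free-chain position, which attributes any dip to the tRNA. Otherwise, investigate incomplete digestion, proteolysis and gel distortion.
3. Box the resolved bands individually in each labelled lane, and calculate f = labelled/(labelled + unlabelled) within the linear range. Band height will not count as evidence of folding.
4. Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], baseline a, amplitude b and midpoint C. Use points below about 3 M, since ribosomes dissociate, and fix m at the isolated protein's value.
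5. Compare mC across linkers, checking whether the longest approaches the isolated protein's stability.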